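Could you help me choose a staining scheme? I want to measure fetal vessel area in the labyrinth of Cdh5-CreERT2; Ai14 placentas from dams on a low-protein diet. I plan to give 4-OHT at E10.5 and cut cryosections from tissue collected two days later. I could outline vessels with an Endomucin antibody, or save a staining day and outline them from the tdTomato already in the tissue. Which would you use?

Use Endomucin. On your schedule, tdTomato marks sinusoidal trophoblast giant cells and syncytiotrophoblast layer I along with fetal endothelium. It will surround maternal blood spaces too, so a red outline would overstate fetal area and could turn a dietary effect on the maternal spaces into an apparent fetal one.

1. Keep Cre-negative placentas from the dosed litters and process them beside the Cre-positive ones. Any red signal they show is background or reporter leak.
2. Co-stain for tdTomato, Endomucin (goat at 1:200 or rat at 1:100) and MCT1 (1:200). Do not substitute MCT4 for MCT1, because it marks layer II, which stays unlabeled and would falsely reassure you.
3. Look for Cre-dependent red signal where MCT1 is present and Endomucin is absent. That is trophoblast.
4. Draw the fetal vessels with the red channel hidden, using Endomucin alone, and divide their area by the labyrinth area.

Compare the diets on that fraction, and turn the red channel back on to score labeling within the vessels you have drawn.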